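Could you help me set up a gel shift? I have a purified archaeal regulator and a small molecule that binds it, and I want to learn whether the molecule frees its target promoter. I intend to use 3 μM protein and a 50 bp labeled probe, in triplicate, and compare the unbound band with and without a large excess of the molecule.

That band alone could mislead you. Micromolar His-tagged Csa3 precipitates with DNA, and its ligand raises free probe without visibly reducing soluble complex. Your regulator may or may not behave likewise, so add unrelated DNA of similar length and image the wells. Express free, complex, well and smear signals as fractions of the DNA-only lane, counting the remainder as missing. If binding is specific, wells are clear, nothing is missing and lost complex explains the gain, conclude release. Otherwise test solubility, and wherever precipitate forms, spin it out and compare Kd with and without ligand before deciding.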